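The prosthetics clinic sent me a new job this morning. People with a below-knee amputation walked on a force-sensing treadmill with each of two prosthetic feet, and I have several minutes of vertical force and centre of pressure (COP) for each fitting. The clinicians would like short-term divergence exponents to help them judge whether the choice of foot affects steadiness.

I cannot assume one stride suits every channel. In healthy walkers, force divergence bends near 0.5–0.75 stride, sideways COP near 1.5–2, and fore-aft COP later, despite repeating every step. One window could overshoot one rise and truncate another.

Those loosely established timings may differ after amputation, so I will plot each log divergence curve to its plateau. I will fit from where it first gains 10% of its start-to-maximum height to where it first gains 90%, then vary those cutoffs. Wherever a slow tail dominates, I will set this rule aside.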